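A reagent reports only on what it can reach, so the most tightly enclosed samples tend to give the lowest answers.

When RNA is purified from sputum, a column meant to remove DNA can leave bacterial DNA behind. Sturdy bacteria probably remain unbroken in the extraction buffer, hiding their contents at the crucial step. Shaking the sample with small ceramic beads beforehand solves the problem.

Likewise, a chemical aimed at the inner side of a membrane transporter can seem to block it only partly, even in large excess. Too little gets into the cell. Adding enough detergent to open the membrane reveals the full effect. Repeating either original procedure would simply reproduce its error.

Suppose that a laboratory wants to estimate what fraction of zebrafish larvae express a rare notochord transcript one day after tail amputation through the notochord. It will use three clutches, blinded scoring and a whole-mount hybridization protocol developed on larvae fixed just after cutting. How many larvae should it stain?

That calculation should wait. Skin closing over the wound could shield the transcript as the bacterial wall and cell membrane shield their contents. More larvae would then give a more precise underestimate.

This is a suspicion in zebrafish, but in Xenopus tadpoles, conditions that stain freshly cut notochords can miss expression after healing. Detection there is recovered with 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Because these specimens must keep their shape, and fish may need gentler digestion, pilot the treatment on healed larvae with sense controls. Check the positive fraction against hybridized sections, and only then choose the sample size.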